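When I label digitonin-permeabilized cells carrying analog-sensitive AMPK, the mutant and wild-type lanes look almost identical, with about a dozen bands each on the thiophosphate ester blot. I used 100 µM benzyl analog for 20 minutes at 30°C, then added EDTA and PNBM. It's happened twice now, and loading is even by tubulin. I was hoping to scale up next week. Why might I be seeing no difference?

Most likely, endogenous kinases are using the analog and masking the AMPK signal. If your buffer lacks competing nucleotides, add 3 to 5 mM GTP and about 100 µM ATP, keeping magnesium in excess at 10 mM.

Next, AMPK may be barely active. Stimulate before permeabilizing, for example with 100 to 300 µM A-769662 for 20 minutes, and include 100 to 500 µM AMP during labeling. Check phospho-Thr172 on the mutant itself, since endogenous AMPK can account for phospho-ACC. An overexpressed alpha subunit may also need beta and gamma coexpressed. The analog could be a poor fit too, so try N6-phenylethyl ATPγS, which has worked with analog-sensitive AMPKα2.

One small experiment should separate these. Compare both analogs in mutant and wild-type cells, with and without stimulation, all with competitors. Add no-analog and no-PNBM lanes, because bands that persist there reflect detection background, which calls for less antibody or different blocking. Confirm permeabilization with trypan blue.

If the lanes still match, immunoprecipitate the mutant and test it on a known protein substrate. Failure there points to the construct, while success suggests specific labeling is hidden, which immunoprecipitating ACC from labeled cells can reveal. Hold off scaling up until you see a reproducible mutant-specific signal.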